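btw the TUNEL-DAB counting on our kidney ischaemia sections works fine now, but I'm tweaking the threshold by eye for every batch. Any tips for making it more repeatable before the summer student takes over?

Replace the tweaking with one fixed threshold, and let control sections tell you whether each batch is acceptable.

1. Gather about ten slides from past batches, spanning sham to severe injury. Hand count a few fields on each, then choose the mean nuclear DAB threshold that fits best overall. Check it on a few fresh slides.
2. Save that threshold, the stain vectors and the detection settings in a script, and lock the scanner or camera settings.
3. Standardise section thickness, proteinase K digestion and DAB development. Use a timer, since digestion and development are common sources of drift.
4. Include sections from the same injured and sham blocks in every run, plus a no-TdT control. Set acceptance ranges from several good runs, and restain batches that fall outside them.
5. Write a one-page guide with pictures showing which regions to outline and how to handle casts, necrotic debris and diffuse cytoplasmic brown.

If one threshold won't hold across good batches, calculate it by rule, for example the mean plus three standard deviations of nuclear DAB in that run's sham reference. Validate that against your hand counts too. Avoid automatic thresholds for each image, which can create positives in nearly negative kidneys.

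Before handing over, have the student score five coded slides you've already done. Any disagreement will show where the instructions need tightening.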